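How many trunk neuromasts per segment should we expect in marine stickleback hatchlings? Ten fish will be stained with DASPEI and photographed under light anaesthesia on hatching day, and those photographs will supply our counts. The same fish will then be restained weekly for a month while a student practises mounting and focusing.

Movement blur is the usual concern with live hatchlings, but anaesthesia covers that. Your schedule also resembles one in which earlier labelling compromises later observations. In sticklebacks, repeated DASPEI can reportedly leave neuromasts undetected, lowering subsequent counts. Labs' experiences are mixed, so a study needing those later counts should check them against stage-matched siblings stained once.

For that to bias an answer, though, the data must come from a repeat exposure. Your student may get patchy staining, but it cannot alter photographs already taken.

Expect roughly one neuromast per segment, along the midline. Use 0.025% DASPEI for 15 minutes, rinse and image as planned. Neuromast counts should come from a fish's first DASPEI exposure, and all of yours will.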